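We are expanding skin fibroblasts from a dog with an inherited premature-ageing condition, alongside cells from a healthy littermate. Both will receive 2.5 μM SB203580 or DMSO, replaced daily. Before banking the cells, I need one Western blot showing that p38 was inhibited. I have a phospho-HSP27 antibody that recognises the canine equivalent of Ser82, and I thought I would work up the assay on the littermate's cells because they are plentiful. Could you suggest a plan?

Make total MK2 your main blot, and run it on both dogs' cells. MK2 is a direct substrate of p38, whereas HSP27 lies a step further down and can be phosphorylated by other kinases. In human Rothmund–Thomson fibroblasts, phospho-HSP27 can stay strong with p38 blocked, even though it falls in normal cells. Success in the littermate therefore would not validate it in the affected dog.

1. Harvest young, cycling DMSO and drug cultures from each animal.
2. Resolve 45–50 kDa well, and use an antibody that recognises canine MK2.
3. Find the doublet in each DMSO lane. Its upper band is activated MK2. Without a doublet, the test is inconclusive.
4. Accept inhibition when the drug removes the upper band and leaves the lower one.

The human evidence is limited and may not extend to dogs, so identify the shifted band with anisomycin-treated and phosphatase-treated controls. Trust phospho-HSP27 only in a strain where it follows MK2 under daily dosing. If it persists after the shift has gone, do not increase the dose.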